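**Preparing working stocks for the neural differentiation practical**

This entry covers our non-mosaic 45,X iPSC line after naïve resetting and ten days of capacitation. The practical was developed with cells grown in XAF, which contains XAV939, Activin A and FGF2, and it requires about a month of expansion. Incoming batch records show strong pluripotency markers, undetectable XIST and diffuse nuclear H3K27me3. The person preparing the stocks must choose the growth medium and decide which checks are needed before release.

These batch records come from quantitative PCR and immunostaining performed when capacitation ends. In cells with two X chromosomes, XIST RNA coats the silenced copy, and H3K27me3 accumulates over it as a bright domain. That silencing can erode during expansion. Reset XX lines are therefore better grown in E8, where XIST tends to last longer than in XAF, and watched for loss of both domains.

This line is 45,X. It has no second X to silence, so the recorded pattern is normal and there is nothing to erode. Follow the ordinary procedure.

1. Confirm the line's identity and test for mycoplasma. A mix-up or contamination at this stage would affect every vial made later.
2. Freeze several vials before expanding. They allow a failed culture to be replaced without repeating resetting and capacitation.
3. Grow the remainder in XAF on the usual coating, and feed daily. The practical was developed with this medium, and changing it would add a variable without protecting anything.
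4. Passage before the colonies merge, because crowding encourages unwanted differentiation. After single-cell dissociation, add 10 µM ROCK inhibitor for 24 hours to improve survival.
5. Inspect morphology at each feed, and repeat the pluripotency staining at the final passage. These checks show whether the cells remain suitable starting material. Serial XIST and XACT imaging is unnecessary for this line.
6. Repeat the karyotype before release. Resetting and prolonged culture can select for chromosome changes, and the stock should still match the original line.
7. Freeze the working stock as soon as there are enough cells, and thaw one vial to verify recovery. This limits time in culture and catches freezing failures before the class.
8. Label the stock as previously reset. Most imprints are erased by resetting and do not return with capacitation, so these vials should not be borrowed for work requiring intact imprinting.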